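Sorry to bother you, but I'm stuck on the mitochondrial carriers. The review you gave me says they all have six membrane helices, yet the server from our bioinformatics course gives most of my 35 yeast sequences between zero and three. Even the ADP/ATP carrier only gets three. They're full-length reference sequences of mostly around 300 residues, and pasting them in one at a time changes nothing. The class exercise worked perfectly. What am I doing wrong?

You're probably doing nothing wrong. Mitochondrial carriers do have six membrane helices, but general predictors often miss them. The helices line a water-filled cavity and contain many polar and charged residues, so they are less hydrophobic than the typical helices these programs expect. A server can do well overall, or on your class exercise, yet fail across a family, because similar sequences trigger the same mistake.

I'd get the positions this way:

1. Run the sequences through InterPro. A typical carrier has three repeats of roughly 100 residues, each contributing two membrane helices, so three repeats support the expected six.
2. Look up each protein in UniProt and the AlphaFold database. You should see a bundle of six long helices, plus three short ones on the matrix side that don't cross the membrane.
3. Align your sequences with MAFFT or Clustal Omega, including yeast Aac2, which has crystal structures. Transfer its membrane boundaries from the OPM database, using the conserved signature motif near the end of each odd-numbered helix to check the alignment.

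You could also try DeepTMHMM or TOPCONS. Which program does best is uncertain and can change between sequence sets, so check each on Aac2 and a few other well-characterized carriers first. Trust the structural evidence when they disagree, and don't adjust thresholds just to get six. If a sequence shows fewer than three repeats, inspect its model, since one repeat may simply be divergent.

Both termini face the intermembrane space, whatever the server labels inside or outside. Keep your original results, as they make a good illustration of the method's limits.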